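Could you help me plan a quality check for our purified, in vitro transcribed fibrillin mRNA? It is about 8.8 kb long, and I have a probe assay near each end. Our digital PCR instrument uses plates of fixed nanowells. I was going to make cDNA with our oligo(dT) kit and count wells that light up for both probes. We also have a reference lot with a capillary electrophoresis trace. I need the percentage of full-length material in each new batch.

Load the RNA itself with one-step reagents, so that reverse transcription happens after partitioning. With oligo(dT), every premature enzyme stop turns an intact RNA into a 3′-only cDNA. At your length, you could miss half or more of the intact molecules. Hexamers also separate the ends.

1. Check both assays on full-length DNA, aiming for under about 6% partial patterns.
2. Dilute the RNA until fewer than 20% of wells are positive.
3. Calculate λ = −ln(1 − positive fraction) for the 5′ probe, the 3′ probe and wells showing any signal. Linked copies per well are λ5 + λ3 − λany, which discounts chance sharing. Report this relative to the mean of λ5 and λ3.
4. Run the reference lot and compare it with its trace before testing batches.

In droplets, this approach can nearly match electrophoresis around 9 kb. However, either workflow can undercount intact RNA, and labs disagree for unknown reasons, so the reference must establish whether it works in your plates.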